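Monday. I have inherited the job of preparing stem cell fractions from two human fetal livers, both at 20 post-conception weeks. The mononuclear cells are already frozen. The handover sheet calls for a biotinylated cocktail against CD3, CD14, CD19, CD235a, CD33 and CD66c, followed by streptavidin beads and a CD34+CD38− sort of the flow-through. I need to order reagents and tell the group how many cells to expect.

A flow-through is whatever the antibodies fail to catch, so my yield depends on which cells carry those six antigens in this organ. That makes me stop at CD66c and CD33. Both are broadly present on mid-gestation liver CD34+ cells, whatever their reputation in adults. I could leave much of my intended product on the magnet and never see it at the sorter.

I will test undepleted aliquots first, with each cocktail marker in a separate colour, since pooling would conceal the culprit. I also need CD34, CD38, CD45RA, CD90 and CD49f, plus Fc block. Fluorescence-minus-one tubes of fetal cells will define positivity, and adult blood mononuclear cells will show relative intensity.

For each liver and antibody, I will calculate predicted loss as marker-positive CD34+CD38−CD45RA−CD90+CD49f+ cells divided by all cells of that phenotype. CD66c and CD33 stay out unless their losses are negligible, and I will read the ingredients of any premixed substitute.

This will not tell me whether the positive cells engraft. It will give me a defensible yield estimate, so the group's number can wait.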